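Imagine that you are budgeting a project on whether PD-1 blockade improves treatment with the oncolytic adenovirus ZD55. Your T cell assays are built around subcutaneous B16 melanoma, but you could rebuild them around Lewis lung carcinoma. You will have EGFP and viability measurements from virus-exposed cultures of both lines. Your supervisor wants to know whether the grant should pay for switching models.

That budget depends on what you count as a usable model. If you demand green or dying cells, you will pay to replace B16, because it gives you essentially neither, even at a thousand PFU per cell. But those cultures express the viral protein E1A and put more MHC I and CD80 on their surface. Inject the subcutaneous tumors in immunocompetent mice and they respond strongly, through CD8 T cells. You would be abandoning the very kind of response you hope to improve.

Can you assume the same of Lewis lung carcinoma? No, and an E1A band would not settle it, since we don't know that it forecasts efficacy. If you want that second model, fund a small pilot in immunocompetent mice. Start at about 80 mm³, give 7.5 × 10^8 PFU in 50 μL intratumorally daily for five days, and compare with vehicle. This hasn't been shown to be the best selection strategy, but it asks your question directly.

So budget the combination study around B16, and add the lung model only if its tumors respond.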